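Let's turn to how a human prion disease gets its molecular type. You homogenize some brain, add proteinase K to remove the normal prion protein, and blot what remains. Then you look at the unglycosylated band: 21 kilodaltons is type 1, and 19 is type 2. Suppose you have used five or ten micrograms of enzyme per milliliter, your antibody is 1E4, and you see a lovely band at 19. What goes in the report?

You give the size, antibody and conditions, and you write "type undetermined." Surely less cutting means a bigger fragment, you say? With this antibody, too little digestion can give you a smaller one. Type 1 can show up at 19, and so can abnormal protein that is largely protease-sensitive. Perhaps 1E4 favors a short, fragile fragment, but that is unproven, and the evidence is too slim to say how often this happens.

So ask which band is still standing above 25 micrograms per milliliter. Set up equal aliquots at 0, 5, 10, 25, 50 and 100, for an hour at 37 degrees Celsius. Do likewise with known type 1, known type 2 and non-CJD brain, and probe with 1E4 and 3F4 side by side. Read your sample only where those controls give 21, 19 and blank, usually from 50 up.

Staying at 19 with both antibodies supports type 2. Yielding to 21 supports type 1, and you suspect a mixture only if both last. If the band vanishes around 25 and 3F4 sees nothing, name no type and go looking for protease-sensitive PrP.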